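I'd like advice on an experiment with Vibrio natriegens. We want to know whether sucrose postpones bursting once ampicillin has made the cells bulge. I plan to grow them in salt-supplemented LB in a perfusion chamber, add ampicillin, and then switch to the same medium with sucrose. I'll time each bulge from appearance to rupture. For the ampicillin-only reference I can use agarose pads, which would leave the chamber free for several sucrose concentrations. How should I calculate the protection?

Subtracting the pad lifetime would credit sucrose with anything the chamber does as well. In E. coli MG1655 in LB with 50 μg/mL cephalexin at 37°C, bulges last longer on average under perfusion than on pads, with nothing protective added. The likely reason is that flow detaches some bulges, which can stay intact without growing. The effect isn't established for your species and drug, but plan on the assumption that your chamber may shift lifetimes too.

1. Include a flow-only control from the first experiment. Keep the chamber, flow rate, ampicillin and medium switch the same, and leave out only the sucrose.
2. At each concentration, calculate protection as the mean lifetime with sucrose minus the mean lifetime in that control.
3. To check your setup, split one culture between pad and chamber, both with ampicillin and no sucrose, and score them identically.
4. If chamber lifetimes are longer, try scoring detachment as a separate outcome, and report the detached fraction for each condition.

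Book chamber time for the control before adding more concentrations.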